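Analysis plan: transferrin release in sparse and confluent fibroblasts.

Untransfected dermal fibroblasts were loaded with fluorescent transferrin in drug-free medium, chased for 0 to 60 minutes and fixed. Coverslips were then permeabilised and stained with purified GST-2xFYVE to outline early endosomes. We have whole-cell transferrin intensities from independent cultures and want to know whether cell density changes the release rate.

Fit and compare the release curves as usual. Subtract background, divide each time point by its time-zero mean, estimate a half-time for each culture, and compare densities using cultures as replicates.

When 2xFYVE is expressed in living cells, it can sequester PI3P and disperse the pericentriolar Rab11a compartment as Vps34 inhibitors do, even with modest expression and normal release. Here it was applied after fixation, when trafficking had already stopped, so it cannot have rerouted anything. No controls for probe expression are needed. Report the half-time difference with its confidence interval.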